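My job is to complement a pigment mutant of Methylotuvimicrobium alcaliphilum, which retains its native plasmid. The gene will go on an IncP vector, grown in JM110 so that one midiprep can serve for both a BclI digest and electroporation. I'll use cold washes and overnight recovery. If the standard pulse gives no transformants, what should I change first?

Voltage is the easy thing to alter, but this DNA is being prepared to suit one use and then sent into a living cell with requirements of its own. Methyl groups that obstruct an enzyme in a tube can also shield DNA from a recipient's nucleases. JM110 omits Dam, which lets BclI cut, and it omits Dcm too. My plasmid would arrive without either mark, and I could waste weeks on settings or decide that the gene is toxic.

In M. alcaliphilum, DNA lacking Dcm or both marks gives no colonies, probably through such cutting, though the mechanism isn't established. So I'll change the source first. I'll keep JM110 DNA for the digest and remake the plasmid in Dam⁺ Dcm⁺ TOP10, pulsing it alongside a known TOP10-grown vector and a no-DNA control. Only then will I adjust the pulse. If IncP vectors still struggle, I'll consider curing the native plasmid, which may hinder them even in conjugation.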